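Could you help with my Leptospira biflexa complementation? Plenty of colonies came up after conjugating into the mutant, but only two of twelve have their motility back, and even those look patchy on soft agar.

My best bet is that many colonies lack an intact complementing plasmid, and the two motile ones are mixed or losing it. Restreak those two and a few negatives to single colonies on EMJH with fresh plasmid-selecting antibiotic, including the untransformed mutant as a control. The complementing vector needs a different marker from the mutation. Leave out DAP if your donor requires it, and check for surviving E. coli on LB with DAP.

Then PCR for the plasmid marker, the whole insert using vector primers, and the mutant locus. No plasmid suggests spontaneous resistance or weak selection. A shortened insert suggests rearrangement, so sequence the donor plasmid and repeat from a verified colony. Motile cells with a restored chromosomal locus are recombinants or wild-type contaminants.

Retest purified clones on 0.3% agar EMJH with selection at 30 °C for about a week, spotting equal numbers of log-phase cells beside wild type and mutant carrying empty vector. Check them by dark-field too, since uniformly sluggish cells suggest poor expression, whereas a mixture of swimmers and nonswimmers suggests instability.

If the construct is intact but rescue stays weak, use the native promoter, include downstream genes if the mutation could be polar, or integrate a single copy. Failure after that would make me suspect a second mutation and test an independent mutant.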